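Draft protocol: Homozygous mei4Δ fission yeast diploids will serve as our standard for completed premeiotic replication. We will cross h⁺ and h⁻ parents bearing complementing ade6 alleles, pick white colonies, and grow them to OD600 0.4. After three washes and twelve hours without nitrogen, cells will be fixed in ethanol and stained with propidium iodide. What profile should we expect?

Comments: Colony colour reports on a different gene from the one that licenses the response. Cells can therefore pass the screen while being unable to respond, and a histogram will not distinguish them from cells that started and stalled.

Although mei4Δ permits replication, expect a residual 2C peak of unpredictable size from cells expressing only one mating type. Mated cells can also inflate the higher peaks. Continued mat1 switching is probably responsible. Your standard would thus seem to have a partial replication block. Revise it as follows.

1. Start with prototrophic mat1-P H1Δ17 and mat1-M H1Δ17 parents, which cannot switch.
2. Link natMX to one allele and hphMX to the other, and delete mei4 in both with a third marker.
3. Mate on malt extract, then streak onto both antibiotics the next day.
4. Starve cultures from fresh double-resistant colonies, gate out clumps, and look for replication to 4C without spores.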